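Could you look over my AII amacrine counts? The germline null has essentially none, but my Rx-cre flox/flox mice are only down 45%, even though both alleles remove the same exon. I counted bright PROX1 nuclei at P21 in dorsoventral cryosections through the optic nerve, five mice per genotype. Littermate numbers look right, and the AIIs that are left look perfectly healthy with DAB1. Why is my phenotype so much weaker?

My best bet is mosaic Rx-cre recombination, with your healthy AIIs coming from progenitors that escaped deletion. Rx-cre can delete completely in nasal retina but patchily elsewhere, so your dorsoventral sections may miss the best-deleted region. That bias may vary by colony, so map deletion in oriented wholemounts or nasotemporal sections, then count nasal retina separately against matched control regions.

Look along your existing sections first: gaps alternating with normal stretches, or a regional gradient, would support mosaicism. Then co-stain for your protein, or use an in situ probe confined to the floxed exon, at an age when control AIIs express it. Positive survivors are escapers. A Cre reporter alone can mislead because it may recombine more readily than your allele.

If they escaped even nasally, switch to Rx-cre flox/null mice, which need only one recombination event, or try Six3-Cre for central retina.

If survivors really are deleted, protein may have lingered long enough to specify them, so check embryonic retina. If it disappears early, consider strain background differences between the lines.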